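Anyone comparing lung cell lines would assume that the one passing nanoparticles more slowly has slower cells. Yet I read that lines grown in air cover themselves with very different depths of liquid, and a deeper layer possibly delays the particles. What I take from this is that a number can be credited to one property while another, unmeasured, is pushing it up.

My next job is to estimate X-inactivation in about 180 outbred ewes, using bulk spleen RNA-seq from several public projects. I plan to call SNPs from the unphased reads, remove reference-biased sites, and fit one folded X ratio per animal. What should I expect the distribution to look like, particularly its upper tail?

My X ratio corresponds to the crossing delay, and true skew to the cells' own slowness. For liquid depth I should substitute any imbalance affecting the whole genome, which a small subset of public sheep samples is known to have. Nobody has established why. Mixing could do it, since equal parts of a heterozygote and a homozygote give 0.75 at a site without any skew.

So I expect that my upper tail may hold some impostors, making the population look more variable than it is. They could have narrow intervals and agree from one end of the X to the other, so neither feature will prove skew.

I can't adjust this trait as one might adjust a liquid layer, but I can screen for it. I'll run each ewe's two autosomes closest in length to the X through exactly the same calling, filters and fit, check that most land at 0.50–0.60, and drop any ewe with either folded estimate at 0.60 or above before drawing the distribution.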